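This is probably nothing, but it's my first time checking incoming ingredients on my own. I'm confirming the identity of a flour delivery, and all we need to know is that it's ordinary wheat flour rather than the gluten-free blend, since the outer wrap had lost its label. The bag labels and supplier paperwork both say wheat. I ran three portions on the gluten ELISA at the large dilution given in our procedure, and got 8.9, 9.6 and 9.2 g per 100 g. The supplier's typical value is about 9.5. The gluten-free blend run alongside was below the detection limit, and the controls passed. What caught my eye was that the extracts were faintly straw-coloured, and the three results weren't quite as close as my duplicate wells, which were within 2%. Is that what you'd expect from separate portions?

Yes, that's just what you'd expect, and your results confirm that the delivery is wheat flour.

Duplicate wells come from the same extract, so they mostly reflect your pipetting and the plate. Separate portions also pick up small differences in weighing, extraction and each step of that large dilution, so they nearly always spread a little more. Your three average 9.2 g per 100 g with a coefficient of variation of about 4%, which is very good for a gluten ELISA, where 10% between portions would be unremarkable. The small gap from the supplier's typical 9.5 is well within normal variation too.

The faint straw colour is also normal. Wheat flour contains natural yellow pigments that come out during extraction, particularly in alcohol, and they won't affect the reading after dilution.

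There's no need to repeat anything. Record the three results and their mean, the passing controls and the negative gluten-free blend, and note that the outer label was missing but the bag labels and paperwork agree. Then relabel the wrap and release the delivery according to your procedure. As you've been handling flour, wet-wipe the bench and balance and change your gloves before any trace gluten work, because even a little dust can show up in those samples.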